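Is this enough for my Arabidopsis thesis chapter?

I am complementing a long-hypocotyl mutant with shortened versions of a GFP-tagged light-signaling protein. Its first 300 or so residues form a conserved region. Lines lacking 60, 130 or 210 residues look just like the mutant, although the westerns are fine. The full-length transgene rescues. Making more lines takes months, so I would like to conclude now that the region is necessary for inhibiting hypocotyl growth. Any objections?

Best answer: You need one more round of lines. Your constructs retain about 240, 170 and 90 residues of that region. If it normally folds as a unit, each carries a broken piece that could jam the rest of the protein or send it to the wrong place. A western would not reveal that. Odd as it sounds, taking away more can restore function, because the offending piece is finally gone.

Estimate the region's end from an alignment and a structure prediction, then make about three constructs that start near that end and leave essentially none of the region. Grow independent transformants alongside the mutant and your full-length line, and check protein levels. Measure hypocotyls, since weak rescue is easy to miss by eye:

Percent rescue = 100 × (mutant length − test length) / (mutant length − length in the full-length line).

Plot this against deletion endpoint and look for a rebound. Include lines with unusual GFP localization, which may still function.

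How often activity returns is not well established, so yours has to be tested. If you must submit first, write that these truncations abolish rescue and that the need for the region remains unresolved.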